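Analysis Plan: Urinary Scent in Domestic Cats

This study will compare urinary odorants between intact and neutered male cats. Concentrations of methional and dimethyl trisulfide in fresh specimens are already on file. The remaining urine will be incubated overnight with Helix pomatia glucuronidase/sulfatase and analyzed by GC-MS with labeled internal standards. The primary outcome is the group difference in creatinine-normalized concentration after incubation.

Standard amounts will follow measured increases, because this treatment can raise both compounds tenfold or more in human urine despite their lack of conjugation sites. Reusing fresh-urine spikes would risk exceeding the calibration.

Pilot spikes, added after incubation, will equal fresh concentration × urine volume × 10 for methional or 15 for trisulfide. These tentative human factors may not hold in cats, so paired aliquots from several animals per group will establish replacements. Final spikes will target 1:1, and samples outside analyte-to-standard ratios of 1:5 to 5:1 will be prepared again.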